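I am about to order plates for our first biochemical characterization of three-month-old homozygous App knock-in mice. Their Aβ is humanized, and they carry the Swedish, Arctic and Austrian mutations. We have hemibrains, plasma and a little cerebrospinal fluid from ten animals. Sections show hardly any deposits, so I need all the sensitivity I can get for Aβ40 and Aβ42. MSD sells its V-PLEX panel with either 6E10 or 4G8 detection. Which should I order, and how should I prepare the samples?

Order the 4G8 version if you can afford only one. The epitope map suggests otherwise, because Arctic alters the 4G8 site and leaves the 6E10 site intact. However, a substitution need not abolish binding, and sensitivity also depends on background, epitope accessibility and the peptide forms present. For young homozygous Arctic brain, 4G8 is reportedly the more sensitive kit. That rests on one laboratory's word and the margin is unknown, so test both if you can.

1. Homogenize the hemibrains in Tris-buffered saline and centrifuge at 100,000 g for an hour. Keep the supernatant, and extract the pellet for three hours in 5 M guanidine.
2. Pool a little of each fraction across animals, and load identical aliquots on each kit you have.
3. Start concentrated. For 4G8, try soluble extract neat, guanidine extract at 1:20, plasma at 1:4 and cerebrospinal fluid at about 1:25, then dilute serially.
4. Add matching guanidine to the standards for the pellet fraction. A 1:20 dilution still contains 250 mM, which can suppress binding.
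5. Keep the kit that quantifies your pools at the greatest dilution while retaining acceptable linearity and spike recovery. Assess Aβ40 and Aβ42 separately, and check the fluids in their own right. Curves of synthetic peptide in buffer cannot make this choice for you.
6. Run all ten animals under the chosen conditions, and report Aβ42/Aβ40 beside the concentrations.

Even if 4G8 wins, it may under-read Arctic peptide against the supplied standards. A bias shared by both peptides cancels in their ratio, but it remains in the concentrations. You can add wild-type controls, since 4G8 also recognizes mouse Aβ, but a lower Aβ40 reading in knock-ins could then mean either altered cleavage or weaker binding. Calibrate each genotype with its matching synthetic peptides before comparing absolute amounts.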